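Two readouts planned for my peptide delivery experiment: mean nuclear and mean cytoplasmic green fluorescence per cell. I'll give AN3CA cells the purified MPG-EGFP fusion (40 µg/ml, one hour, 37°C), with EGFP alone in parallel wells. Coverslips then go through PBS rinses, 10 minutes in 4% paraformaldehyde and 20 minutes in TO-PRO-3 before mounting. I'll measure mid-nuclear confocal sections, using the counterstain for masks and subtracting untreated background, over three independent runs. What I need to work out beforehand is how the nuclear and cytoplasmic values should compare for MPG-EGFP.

Let's imagine we finish with the wrong nuclear-to-cytoplasmic ratio, although untreated cells were dark and EGFP alone washed away. Neither control tells us what happens to a sticky, cationic protein during fixation. Material on the surface or in endosomes could be released as membranes are damaged, then bind nucleic acids and look as though it had been delivered to the nucleus.

How much would have to move? To reverse the comparison, a large share of the vesicular pool would need to escape and reach the nucleus before being immobilized. That is a serious concern with solvent fixation, and it can happen to small peptides in aldehyde. Here we have a roughly 30 kDa protein with many lysines, cross-linked in 4% paraformaldehyde with no detergent step. TO-PRO-3 getting in only shows that a small dye can cross the fixed membranes. We might get a little redistribution, but wholesale relocation is unlikely.

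We could also be misled by surface protein that survives the PBS rinses and falls within the cytoplasmic mask. That would inflate the cytoplasmic mean, but mid-nuclear sections let us exclude most of it by drawing the mask inside the cell rim.

So where should the protein be after an hour? MPG carries a nuclear localization sequence, but importins can only use it once the fusion reaches the cytosol. With a protein cargo at a little over 1 µM, we expect mainly endocytic uptake and limited escape.

We should therefore expect mean cytoplasmic fluorescence to be clearly higher than nuclear fluorescence, with cytoplasmic puncta and nuclei near background, while EGFP alone gives little in either compartment. That ordering should reflect the living cells, as one live-imaged well could confirm. The cytoplasmic value includes endosomes, so we should describe it as uptake, without implying free cytosolic delivery.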